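The less widely you look, the more unique an identifier seems. Microbiologists routinely type Staphylococcus aureus by seven genes, but purchased mice can already harbour bacteria with the same profile. Those residents get counted as the experimental strain, which receives credit for colonisation it may never have achieved.

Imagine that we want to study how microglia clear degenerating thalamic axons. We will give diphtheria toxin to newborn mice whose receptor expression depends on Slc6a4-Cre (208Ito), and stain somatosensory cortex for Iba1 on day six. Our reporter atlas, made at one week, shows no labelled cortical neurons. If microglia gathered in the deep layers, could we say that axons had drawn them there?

Our atlas is a narrow survey too, covering one age much as the typing covers a few genes. The residents, for us, are layer 6 neurons. They glow faintly at birth, and about half of the Tbr1-positive population is lost after dosing, probably killed directly. We could be crediting axons with a response to dying local cells.

Why the glow fades is unknown, since recombination itself is permanent. But its absence at one week doesn't mean that those neurons were safe. Map the reporter at birth, dim cells included. Then stain for dying cells alongside microglia every day, because local death peaks on days five and six, just when we planned to look, and is almost gone by seven.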